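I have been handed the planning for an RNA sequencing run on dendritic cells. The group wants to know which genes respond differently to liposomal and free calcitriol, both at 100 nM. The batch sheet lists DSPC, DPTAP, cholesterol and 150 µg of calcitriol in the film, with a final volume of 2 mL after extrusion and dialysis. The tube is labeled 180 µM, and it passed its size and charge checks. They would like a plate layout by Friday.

That 180 µM is exactly 2.4 × 150 µg / 2 mL, so someone has assumed complete retention in a DSPC membrane. With cholesterol, DSPC holds only about 2% of its calcitriol after this processing, cationic or not. I probably have nearer 3.6 µM, which would turn our 100 nM into 2 nM. We would read a fiftyfold dose difference as an effect of delivery, and the size and charge checks would give no warning.

Nothing in our question needs a rigid bilayer, so I will ask for a remake with unsaturated DOPC. At roughly 60% retention, the same recipe should give around 110 µM with similar size and zeta potential.

Those percentages have a narrow evidence base, so I need our own. I will have drug and lipid measured by reversed-phase HPLC before extrusion and after dialysis, then calculate each recovery as 100 × final concentration / initial concentration, corrected for volume. Friday's layout will include free drug and lipid-matched empty vesicles, but the pipetting volumes must wait for the assay.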